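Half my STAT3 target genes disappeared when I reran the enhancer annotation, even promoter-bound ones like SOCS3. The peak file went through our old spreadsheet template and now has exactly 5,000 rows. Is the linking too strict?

Probably not. Exactly 5,000 rows suggests that the spreadsheet template truncated your peak file, and stricter enhancer linking shouldn't remove a promoter-bound gene like SOCS3 as long as promoters are assigned directly.

1. Run wc -l on the original peak caller output and the exported file. If the original is longer, rerun the annotation on it with unchanged settings. Missing chromosomes point to a coordinate-sorted file being cut off, while missing weak peaks point to a top-5,000 filter.
2. Look for the SOCS3 peak in both files in IGV. It is on chromosome 17 in human and 11 in mouse. If it appears only in the original, you have your explanation.
3. If the peak survived but the gene is missing, check that the export is still tab-delimited with intact integer coordinates, and that chromosome names and genome build match the annotation.
4. If the file is sound, check whether the rerun used enhancer links alone. Assign peaks within about 2 kb of a TSS first, then link the remainder. Only consider loosening the linking if distal targets are still missing.

Keep peak files out of the spreadsheet from now on, and recheck other analyses that used that template, since they may have been cut short too.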